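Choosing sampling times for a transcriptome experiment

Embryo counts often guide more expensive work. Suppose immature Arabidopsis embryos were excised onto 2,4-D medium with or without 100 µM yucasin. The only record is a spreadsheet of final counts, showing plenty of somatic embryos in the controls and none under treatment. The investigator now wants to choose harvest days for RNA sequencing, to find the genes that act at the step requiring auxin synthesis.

The usual choice is to read the zeros as failed initiation and harvest early, but this risks sequencing dying tissue. Yucasin can kill every freshly excised embryo, and a count sheet cannot distinguish death from a developmental block. The evidence for this lethality is thin, so inspect any remaining plates for bleaching and arrest. Without survival records, the counts cannot justify a harvest date.

First rebuild the culture.

1. Hold all explants for one day on inhibitor-free solid B5 containing 2% sucrose and 4.5 µM 2,4-D.
2. Transfer them to the same medium with 50, 100 or 150 µM yucasin, moving controls to matched 0.1% DMSO.
3. Track survival and growth separately from yield.
4. On day 14, change to half-strength MS with 1% sucrose and no 2,4-D, and count a week later.

Select a dose that lowers yield in living explants, then time the harvests by imaging a WOX2 reporter on days 5–9. Signal that appears and subsequently fades suggests failed maintenance of embryo identity, so sampling should bracket that decline.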